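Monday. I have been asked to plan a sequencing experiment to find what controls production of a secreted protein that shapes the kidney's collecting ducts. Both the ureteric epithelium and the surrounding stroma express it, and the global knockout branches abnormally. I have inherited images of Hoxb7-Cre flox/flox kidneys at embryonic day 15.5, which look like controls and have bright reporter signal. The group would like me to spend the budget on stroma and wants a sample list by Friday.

Before dropping the epithelium, I need to measure whether it actually lost the gene while it was branching. The whole sample list rests on that. Hoxb7-Cre starts early, but efficiency depends on the allele, and the reporter only tells me about the reporter locus.

I will sort epithelial cells at the relevant stages and quantify the floxed exon. If a fraction p of alleles is deleted, the null fraction of cells lies between max(0, 2p − 1) and p. At 75% deletion, a quarter to a half of the cells would retain a working copy and might supply everyone else.

Next I want an independent epithelial driver, with Cre-only controls. A later one is worth using, since it may remove what the early one left. If deletion is partial, I will also consider flox/null animals, which need only one recombination per cell.

The global knockout will tell me what to score. I will measure angles and size-normalized spacing of identified branches at several stages, concentrating on those formed after each driver turns on, and record the fraction of embryos affected.

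If the drivers disagree, I will compare their efficiencies and expression domains, since deletion in neighboring tissue could explain a new defect. Labs have had mixed results with such comparisons, so only my measurements can tell me whether our original cross missed anything.

Friday's list will keep both compartments. Even a stromal phenotype would not rule out an epithelial role. My note will read: "No branching defect was detected in Hoxb7-Cre flox/flox kidneys at day 15.5. Deletion may be incomplete, so an epithelial requirement remains possible."

If loss proves timely and nearly complete, ideally with two drivers giving normal kidneys, I can call the epithelial gene dispensable for those traits and stages. Combined deletions could then test for compensation.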